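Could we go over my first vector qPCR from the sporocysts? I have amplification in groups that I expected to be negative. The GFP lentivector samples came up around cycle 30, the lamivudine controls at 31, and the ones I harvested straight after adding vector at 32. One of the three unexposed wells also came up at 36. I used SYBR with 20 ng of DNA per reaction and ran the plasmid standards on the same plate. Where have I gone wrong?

My best bet is plasmid DNA carried over in the vector stock, which is very common. Your immediate harvest had little time for reverse transcription, so its signal probably came in with the inoculum. The transduced samples are only about fourfold above that and twofold above lamivudine, so you can't yet claim transduction. Lamivudine may also be inhibiting incompletely, since it needs activation by the parasite's kinases.

The single well at 36 is more likely primer dimer or a little stray standard. Check the melt curves first, with a gel if they're unclear. A smaller, lower melting product suggests dimer, so reduce the primers to about 200 nM. A match to the standard suggests contamination, so dilute standards elsewhere and load them last.

To confirm carryover, test your existing DNA for plasmid backbone, such as the ampicillin resistance gene, alongside water blanks. Run a single copy parasite gene too, since unequal input could explain a one cycle gap.

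Next time, treat the vector with Benzonase at about 50 U/ml with 2 mM magnesium for 30 to 60 minutes at 37°C. Wash the sporocysts thoroughly, start lamivudine several hours before exposure and maintain it, and harvest at zero and 72 hours. For an HIV-1 vector, nevirapine needs no activation, but even it can fail to lower the signal in schistosomula. Sporocysts may differ, so compare any drug arm with heat inactivated vector (65°C for two hours) as your main negative control. If background persists, use anchored PCR and sequence the junctions to demonstrate integration.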